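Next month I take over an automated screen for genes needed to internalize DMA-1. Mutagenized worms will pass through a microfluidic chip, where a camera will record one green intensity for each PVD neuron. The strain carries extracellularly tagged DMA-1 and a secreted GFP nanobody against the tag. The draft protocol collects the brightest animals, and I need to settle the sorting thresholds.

Each camera value will add together nanobody on the neuron's surface and any still glowing after entering with receptor. My number therefore reflects exposure at some time, with no record of present location.

That makes a bright-only gate a poor bet. AP-2 mutants are dim with this reporter, so I could discard exactly the animals I want. The leading explanation is that internalized receptor contributes most of the green. I can't assume every uptake mutant behaves alike, so I'll keep both tails, setting thresholds with wild type, AP-2 mutants and worms lacking the extracellular tag.

Dim animals might also make or deliver less receptor, or secrete less nanobody. Those alternatives remain open even for AP-2. Recovered lines will therefore go to the confocal with a cytoplasmic red receptor tag and a third-color RAB-7 marker. Preferential loss of endosomal green will support an uptake defect if red intensity, cell-body retention and secretion are normal. Any statement about surface amounts will wait for acid-quenched extracellular pHluorin measurements.

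I'm adding the dim gate before the first sort.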